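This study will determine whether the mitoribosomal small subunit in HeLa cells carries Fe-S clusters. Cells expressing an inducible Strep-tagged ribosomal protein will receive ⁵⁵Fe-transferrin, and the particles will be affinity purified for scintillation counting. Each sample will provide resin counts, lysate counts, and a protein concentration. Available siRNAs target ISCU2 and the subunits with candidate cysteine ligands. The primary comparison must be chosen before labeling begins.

Resin radioactivity arises from both cluster iron and iron carried along nonspecifically. ISCU2 depletion reduces the first but can inflate the second, because cells respond by loading their mitochondria with iron. Unchanged or increased counts after that treatment will therefore not be taken as evidence against clusters.

The primary comparison will be control siRNA against depletion of the ligating subunits, covering every proposed site. The bait will be a nonligating subunit, and an identically tagged, unrelated mitochondrial protein will define background.

Samples will be compared only if lysate ⁵⁵Fe per milligram is similar. The endpoint will be resin counts divided by input protein. Binding will be considered specific if it exceeds background and declines toward it after depletion. Immunoblots will assess bait recovery and assembly. Cysteine mutants will be interpreted only when they are expressed and RNAi-resistant wild type rescues, and cluster type will not be inferred.

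Because the supporting evidence is sparse and inconsistent across laboratories, a pilot will measure lysate iron and control-resin counts after ISCU2 knockdown.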